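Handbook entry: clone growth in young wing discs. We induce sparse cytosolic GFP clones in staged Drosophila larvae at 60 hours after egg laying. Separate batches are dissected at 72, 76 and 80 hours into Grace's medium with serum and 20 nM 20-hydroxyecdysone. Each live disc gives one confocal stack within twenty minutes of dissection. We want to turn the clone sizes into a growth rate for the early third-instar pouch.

1. Use the usual medium. When discs this young are cultured for many hours, growth can fade, possibly because extracellular adenosine inhibits proliferation, and adenosine deaminase is worth adding. These discs spend only twenty minutes outside the animal. The growth being measured took place in the larva, so the enzyme is unnecessary.

2. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, adjust to pH 6.6–6.7, and filter. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin, then 20-hydroxyecdysone to 20 nM on the day. Use one batch throughout so that all ages are handled alike.

3. Keep larval density and temperature constant, and record each dissection time. Because different animals supply each time point, staging errors pass directly into the rate.

4. Mount discs under a porous polycarbonate membrane on spacers about 50 µm thick. This holds them still while limiting compression. Discard torn discs.

5. Collect stacks in 1 µm steps through the full tissue depth. Keep the settings fixed, since changes in brightness can shift apparent clone boundaries.

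6. Segment well-separated pouch clones in three dimensions. Young discs thicken and bend, so projected area misses part of their growth.

7. Average clone volumes within each disc, then across larvae at each age. Clones from one animal share a history and are not independent replicates.

8. Calculate ln(V₂/V₁)/(t₂ − t₁), where V₁ and V₂ are the mean volumes at ages t₁ and t₂. Report both intervals separately, because one overall average could conceal a change.

9. Read the result as growth in the larva. If the later interval is slower, check staging and sampling uncertainty, then interpret the slowing as developmental. No comparison of culture supplements is needed.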